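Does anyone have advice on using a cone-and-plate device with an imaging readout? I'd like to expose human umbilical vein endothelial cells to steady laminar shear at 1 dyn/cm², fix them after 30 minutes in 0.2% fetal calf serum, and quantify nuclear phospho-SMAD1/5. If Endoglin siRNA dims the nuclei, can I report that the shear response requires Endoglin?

You could report that only for briefly sheared, starved cells. Using a cone and a microscope doesn't remove the dependence on medium and time. At 20% serum, silencing Endoglin has no measurable effect on phospho-SMAD1/5 after 30 minutes, and after 24 hours it increases the signal substantially. Fill your dishes with medium containing 20% serum and 50 µg/mL endothelial cell growth supplement, guard against evaporation, and fix silenced and scrambled cultures at each of those times. Image them with identical settings, and leave "requires" out of your report until you've compared both pairs.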